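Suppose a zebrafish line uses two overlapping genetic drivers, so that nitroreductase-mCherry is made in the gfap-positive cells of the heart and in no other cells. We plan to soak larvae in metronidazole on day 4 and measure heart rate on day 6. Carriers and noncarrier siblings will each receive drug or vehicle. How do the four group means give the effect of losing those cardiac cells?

Soaking is the standard treatment, and its weakness is that it offers no control over which expressing tissue dies. To see when this matters, start from the mechanism: ablation requires both the drug and nitroreductase in the same cell.

Write the drug-minus-vehicle difference in carriers as H + N + D. Here H is the effect of cardiac cell loss, N is the effect of ablation elsewhere, and D is the drug's effect without the enzyme. In noncarriers, the same difference is just D. Subtracting one difference from the other leaves H + N.

With an ordinary gfap driver, the central nervous system also makes the enzyme, and the bath cannot separate those two terms. In this line, however, only the cardiac cells make it. N is therefore zero, regardless of how much drug reaches the head, and the subtraction leaves H alone.

Soak the larvae as planned, and report the effect as (treated carriers − vehicle carriers) − (treated noncarriers − vehicle noncarriers).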